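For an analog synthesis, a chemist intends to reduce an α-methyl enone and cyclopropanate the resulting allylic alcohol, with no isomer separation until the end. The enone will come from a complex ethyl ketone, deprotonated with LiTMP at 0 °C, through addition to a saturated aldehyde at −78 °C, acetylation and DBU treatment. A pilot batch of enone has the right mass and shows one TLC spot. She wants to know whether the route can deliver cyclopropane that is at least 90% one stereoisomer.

Work backward from the ring. Simmons–Smith cyclopropanation preserves alkene geometry, so E and Z alkenes give different stereoisomers. If both react fully and are recovered equally, the desired fraction is P = f × s. Here f is the enone's E fraction, and s is the fraction of E converted with the desired facial selectivity in both later steps.

Neither mass nor a single spot establishes f, and the greater stability of E does not make it 1. The elimination acts on aldol adducts whose composition may reflect the enolate's history. Although that mechanism is unproven, enolization above −30 °C can give f near 0.75. Even perfect later steps would then miss her 90% goal.

She should therefore change the enolization. After adding 2 equivalents of LiTMP, she should stir at −78 °C for 30 minutes, warm to just −50 °C internally for 20 minutes, and recool for the addition. Extra DBU is no dependable substitute.

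Since substrates may differ, she should rehearse this through elimination and measure f from the crude β-vinyl integrals. The route meets her goal only if f ≥ 0.90/s.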